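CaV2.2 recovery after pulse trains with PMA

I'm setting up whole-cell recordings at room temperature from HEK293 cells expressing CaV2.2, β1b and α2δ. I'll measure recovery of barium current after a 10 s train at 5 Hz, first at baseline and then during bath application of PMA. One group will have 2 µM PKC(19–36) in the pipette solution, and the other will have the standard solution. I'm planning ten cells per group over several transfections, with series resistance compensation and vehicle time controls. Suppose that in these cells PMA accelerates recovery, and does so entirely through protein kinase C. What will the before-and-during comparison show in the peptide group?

PKC(19–36) is a pseudosubstrate peptide that occupies the kinase's substrate-binding site. PMA activates the kinase through its separate regulatory domain, so the peptide can still prevent phosphorylation when PMA is present.

The practical question is whether enough peptide reaches the kinase. Delivery through the pipette bypasses the membrane, and a peptide of about 2 kDa should diffuse into a small HEK293 cell over roughly several minutes, much of which passes while you establish the recording and collect the baseline. The pipette continually replenishes it, and 2 µM is roughly ten times its half-inhibitory concentration in enzyme assays. With ordinary whole-cell access, that should inhibit most of the activity.

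The peptide group should therefore show little or no acceleration during PMA. Its recovery curves before and during application should nearly overlap, much like the vehicle time controls, while the standard-solution group recovers faster in PMA. A small residual shift would be compatible with competitive inhibition. Test the block by comparing the within-cell changes between the two groups.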